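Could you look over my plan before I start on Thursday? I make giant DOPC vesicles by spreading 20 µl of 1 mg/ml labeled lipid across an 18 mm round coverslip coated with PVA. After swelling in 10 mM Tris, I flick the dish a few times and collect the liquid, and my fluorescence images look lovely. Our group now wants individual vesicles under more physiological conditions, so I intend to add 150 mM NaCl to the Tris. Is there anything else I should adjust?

Yes, change both the amount of lipid and the way you collect. Flicking works now because low salt gives you separate, closed spheres. With the added NaCl, expect tightly packed hemispheres fixed to the PVA, which a flick will release as clumps.

First, cut the lipid about sixfold so that the vesicles grow apart. Your coverslip has an area of about 2.5 cm², so a load of 1.3 µg/cm² takes roughly 3.3 µl of your stock. Spread it uniformly, dry it under vacuum for two hours or more, and swell it for about an hour in 1 ml of buffer at room temperature.

Second, keep the dish still and lift the vesicles by slowly pipetting 200 µl in and out just over the coating. Skip the sonic bath, which produces smaller vesicles with tubules and debris. Use a cut tip to move them onto glass pretreated for five minutes with 3 mg/ml beta-casein.

Look there for lone vesicles of about 10–100 µm. Yields have not been quantified, so lower the load further if clumps remain.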